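On a printed gene-delivery array, dried spots of different vectors lie less than a fifth of a millimetre apart. Rinsing around seeding time can increase cross-contamination, possibly by sweeping vector or loosely settled cells between spots. Even a routine wash can rearrange what an experiment assumes is fixed.

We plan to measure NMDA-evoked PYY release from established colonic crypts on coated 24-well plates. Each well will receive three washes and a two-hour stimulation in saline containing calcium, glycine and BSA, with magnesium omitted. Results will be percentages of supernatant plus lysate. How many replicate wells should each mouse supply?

Every replicate exposes an anchored layer to the same liquid changes, and averaging cannot remove a shared loss. The crypts correspond to the spots, but displaced material is discarded. Loss during washing weakens the signal, while loss during stimulation can exaggerate release.

Established crypts can detach rapidly in magnesium-free saline, calcium notwithstanding. The evidence is limited, but it points to the buffer, so skipping rinses is insufficient.

1. Restore 1.2 mM magnesium to washes and, by default, stimulations.
2. Pilot 0.6, 0.3 and 0.1 mM against it, counting the same fields before and after full handling.
3. Reduce magnesium only if attachment, LDH leakage and control secretion are unchanged.
4. Calculate replicate numbers from the variation in the buffer you adopt.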